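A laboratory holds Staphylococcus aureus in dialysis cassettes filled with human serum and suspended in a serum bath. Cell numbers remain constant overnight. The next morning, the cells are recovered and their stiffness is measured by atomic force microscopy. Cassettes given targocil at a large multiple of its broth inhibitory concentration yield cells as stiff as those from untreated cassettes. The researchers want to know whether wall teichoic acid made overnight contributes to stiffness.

Let B be the teichoic acid per cell in the starting broth culture. Serum adds an amount A, so untreated cells contain S = B + A. If a drug lets a fraction f of that addition through, treated cells contain I = B + fA. Rearranging gives f = (I − B)/(S − B).

Reading unchanged stiffness as evidence against a contribution assumes that f is near zero. Broth potency cannot supply f, because it describes growing cells in another medium. Constant counts cannot either, because untreated cells also stay constant. In serum, targocil can leave part of the rise in place, for unknown reasons.

Therefore measure B, S and I from equal cell numbers, using alcian blue-stained native gels for polymer and an enzymatic assay for D-alanine. Include separate cassettes with the first-step inhibitors tarocin A1 and tunicamycin, starting at 64 and 128 µg/ml, and confirm viability. These doses need validating in cassettes. Interpret stiffness once both drugs give f near zero for both readouts, and measure peptidoglycan too, since tunicamycin can reduce it.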